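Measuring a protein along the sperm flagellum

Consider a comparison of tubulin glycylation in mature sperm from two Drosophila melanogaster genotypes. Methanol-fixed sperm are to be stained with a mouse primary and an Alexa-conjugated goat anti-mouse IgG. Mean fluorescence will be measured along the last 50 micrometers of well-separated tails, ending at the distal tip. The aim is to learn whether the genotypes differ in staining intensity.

The goat secondary suits this measurement. Most goat and donkey IgG conjugates do label the nuclear base of mature fly sperm without a primary, so centriole localization calls for chicken IgY or alpaca VHH. Here, however, the measured segment lies at the opposite end of the cell, and a spot beside the nucleus contributes nothing to it.

Stain both genotypes together and hold the imaging settings constant. Trace each distal segment, subtract local background, and read the usual no-primary and primary specificity controls over the same stretch. Then compare the genotypes as planned.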